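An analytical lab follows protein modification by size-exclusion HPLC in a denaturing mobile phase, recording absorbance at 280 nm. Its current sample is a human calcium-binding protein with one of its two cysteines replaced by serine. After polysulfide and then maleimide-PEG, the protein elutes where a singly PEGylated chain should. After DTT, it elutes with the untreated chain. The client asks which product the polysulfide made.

The necessary injections follow from tracing each possible product to the detector.

A free thiol takes up PEG permanently. A persulfide takes it up on its outer sulfur, so DTT releases it. A disulfide dimer stays intact until reduced. A dimer bridged by extra sulfur, however, can break during labeling and yield PEGylated chains that DTT also strips.

The second and fourth products can therefore give identical chromatograms, even when every chain began in a dimer. No column can recover a linkage already lost in the vial. The two differ in size before labeling, so the deciding injection is treated protein that has received no label.

1. Incubate 20 µM protein at pH 8 and 30 °C for 15 minutes with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide. Do this for the wild type, both single-cysteine forms and a cysteine-free form.
2. Divide each reaction into three vials. Add nothing to the first, 1–5 mM maleimide-PEG to the second, and maleimide-PEG followed by excess DTT to the third.
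3. Inject without heating, using a denaturing eluent free of reductant so that only covalent dimers persist. Confirm with the controls that dimer and PEGylated monomer resolve, since PEG greatly increases apparent size.
4. From the first vial, calculate crosslinked fraction = dimer area/(dimer area + monomer area). Absorbance already counts subunits, so no factor of two is needed.
5. Obtain intact masses with and without iodoacetamide, covering the dimer range. Sulfur adds 32 Da, alkylation adds 57 Da, and a trapped persulfide adds 89 Da.

For a single-cysteine form, initial monomer that gains removable PEG supports a persulfide or longer chain. Initial dimer that turns into labeled monomer suggests a cleaved bridge. Dimer that yields only to DTT fits a disulfide, which explains why the copper control gives no warning. Interpret the wild type separately, since its cysteines may bridge each other.

The cleavage is inferred from qualitative gels of a single repressor, and comparing the first two vials tests it here. Until then, tell the client that the adduct could come from either a persulfide or a labile sulfur bridge.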